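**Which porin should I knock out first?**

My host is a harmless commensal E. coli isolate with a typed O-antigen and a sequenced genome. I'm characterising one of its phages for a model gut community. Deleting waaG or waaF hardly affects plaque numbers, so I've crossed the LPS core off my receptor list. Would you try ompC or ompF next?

**Best answer**

Put the core back on your list. Both deletions also take away O-antigen, so your phage might be entering through a newly accessible protein while needing a core sugar on the original isolate. Evidence for this switch is limited to one Salmonella phage, but you can check yours.

Identify your core type and delete a side-branch transferase whose loss should spare O-antigen. Typhimurium's waaB is the model, though your gene may differ. Only trust the mutant if its silver-stained ladder resembles the parent's. Complement it, and also build ΔwaaL.

Divide the branch mutant's titre by the parent's, and the truncations' titres by that on ΔwaaL. Then assay adsorption everywhere, even where plaques look normal. Try 0.01 phage per cell for 20 minutes; the bound fraction is 1 − (supernatant titre / cell-free control titre).

Resistance that complementation reverses means the branch sugar is required. Sensitivity leaves the main chain an open question. When you reach the porins, delete each in both smooth and rough cells.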